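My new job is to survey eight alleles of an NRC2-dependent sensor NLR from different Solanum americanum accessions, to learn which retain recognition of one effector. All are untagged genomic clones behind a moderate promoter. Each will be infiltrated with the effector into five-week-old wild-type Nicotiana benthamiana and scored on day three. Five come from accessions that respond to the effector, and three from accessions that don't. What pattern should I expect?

It's tempting to write down five dead patches and three green ones. But those phenotypes belong to sensors working with their own species' partners, and I'm giving them somebody else's. A switch that rests quietly in its home pathway needn't rest in a borrowed one, since staying off depends on the partners too.

Here the borrowed parts are N. benthamiana's NRC helpers. Any allele that provokes them will kill whether or not it sees the effector, so my error would be towards too many positives. I might credit a blind allele with recognition. Or, on finding that a good allele kills by itself, I might throw it out as defective. I can't forecast which will do this, because nobody knows how common the mismatch is.

What is known is that S. americanum sensors can activate these helpers with no effector present, and that a moderate promoter is no assurance against it. So each allele goes in alone first, in wild type and in nrc2/3/4. If any kill only wild type, I'll run the whole survey in the knockout. I'll try 35S-driven S. americanum NRC2, checking that it's quiet alone and with every allele, and active with a known pair. Coming from the donor isn't sufficient, as donor NRC3 can also give unprompted death. Then I'll co-infiltrate allele, verified helper and effector at an OD600 of 0.2, each beside a matching spot without effector.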